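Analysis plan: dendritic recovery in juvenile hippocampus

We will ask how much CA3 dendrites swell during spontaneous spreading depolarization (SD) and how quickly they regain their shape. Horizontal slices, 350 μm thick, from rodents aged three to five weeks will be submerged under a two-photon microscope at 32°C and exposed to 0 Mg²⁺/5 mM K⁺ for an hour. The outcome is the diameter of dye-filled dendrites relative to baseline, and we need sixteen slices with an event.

The analyzable sample depends mainly on the animal and the perfusion. An imaging chamber that feeds only the upper surface yields SD in about a fifth of mouse slices, so sixteen events would cost roughly eighty slices. Feeding both surfaces raises that to about four fifths. Young male Sprague–Dawley rats are unsuitable, since even then their slices produce seizure-like activity with little or no SD. Because onset is unpredictable, we will image throughout and align diameters to the negative DC shift. We will use C57BL/6 mice in a dual-flow chamber and schedule about twenty slices, before imaging losses.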